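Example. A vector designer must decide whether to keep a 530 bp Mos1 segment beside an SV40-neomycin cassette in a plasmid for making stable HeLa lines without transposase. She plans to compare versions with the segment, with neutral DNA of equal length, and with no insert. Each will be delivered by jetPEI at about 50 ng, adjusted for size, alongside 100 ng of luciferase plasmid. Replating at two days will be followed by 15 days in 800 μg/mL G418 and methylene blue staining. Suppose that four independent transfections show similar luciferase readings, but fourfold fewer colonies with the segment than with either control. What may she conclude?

The G418 colony assay was built around ordinary plasmids that enter mammalian cells, integrate occasionally at chromosome breaks and keep expressing neo. Using it to compare inserts relies on similar delivery, on the insert not killing cells, and, if you want to infer silencing, on similar integration rates. The question is whether a piece of a mariner transposon upsets those assumptions.

Delivery and acute toxicity look adequately covered. Similar luciferase readings make a fourfold difference in either unlikely, and the neutral insert accounts for plasmid length. Because luciferase is on a separate plasmid, its normal expression is entirely compatible with a local effect on neo.

Integration deserves more thought, since a colony needs both integration and sustained expression. To explain the whole result, these 530 bp would have to prevent about three quarters of otherwise productive integrations. Without transposase, however, the fragment is passenger DNA, and integration depends on host end joining, which is fairly indifferent to a short internal sequence. HeLa cells do have the mariner-derived protein SETMAR, but it recognises the ends of Hsmar1, a different element, and is not an active Mos1 transposase. Reduced neo expression is therefore the more likely explanation, although colony counts alone cannot establish it. Either mechanism would also cost her stable lines, so the distinction does not alter her decision.

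She may conclude that the segment itself reduces the yield of G418-resistant HeLa colonies about fourfold in this vector, and she should leave it out unless it serves some essential purpose. The result is consistent with a silencer acting on the neighbouring cassette. If she wants to claim that mechanism, she should measure neo RNA per integrated copy in cells grown without G418, since selection would remove the most strongly silenced ones. She does not need that experiment to choose the vector.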